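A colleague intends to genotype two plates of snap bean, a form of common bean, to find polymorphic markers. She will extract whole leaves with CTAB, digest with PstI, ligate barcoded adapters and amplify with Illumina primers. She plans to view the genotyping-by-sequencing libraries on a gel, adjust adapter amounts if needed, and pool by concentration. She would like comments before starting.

The whole-leaf extraction deserves attention, because it carries mitochondrial DNA into the libraries. In common bean PstI preparations, that DNA can generate a dominant product of roughly 90 bp. It passes for dimer and inflates concentration readings, and her adapter adjustments would leave its source in place.

She should try a few samples first, with no-template and adapter-only controls. Without a dominant short band before sizing, her plan stands. A band that requires bean DNA calls for three amendments.

Before extraction, she should mix ground leaf with 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, keeping the pellet from a 10-minute spin at 200 g. Next, provided her primers can anneal at 72°C, she should use 24 cycles of 95°C and 72°C, for 20 seconds each. This combination suppresses the product, but she shouldn't assume either half is enough alone. Finally, she should reinspect the libraries and cut 200 to 500 bp from the pool on 2.5% agarose.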